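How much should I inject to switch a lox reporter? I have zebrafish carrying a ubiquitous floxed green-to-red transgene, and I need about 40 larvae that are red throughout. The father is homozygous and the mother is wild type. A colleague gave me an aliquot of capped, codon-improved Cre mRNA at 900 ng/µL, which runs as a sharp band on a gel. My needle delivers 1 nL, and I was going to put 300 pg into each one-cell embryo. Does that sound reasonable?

Yes, go ahead with 300 pg. Doses in the picogram range become a problem when people inject purified TAT-Cre protein, which needs about 1 ng per embryo, probably because nothing replenishes it. Your aliquot is mRNA. The embryo translates each molecule repeatedly and makes its own supply of enzyme, so you have no reason to raise the dose.

Mix one part stock with two parts RNase-free water to get 300 ng/µL, keep it on ice, and inject 1 nL at the one-cell stage. Expect a little over half of the embryos to develop normally and most of those to convert fully, so that roughly half of what you inject is usable. All your eggs will carry the reporter because the father is homozygous. Injecting 100 to 120 should therefore cover your 40 larvae.

Keep some uninjected and mock-injected siblings, and score everything at four days. Count a larva as fully converted only if it is evenly red and has no green left, since mosaic animals show red too.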